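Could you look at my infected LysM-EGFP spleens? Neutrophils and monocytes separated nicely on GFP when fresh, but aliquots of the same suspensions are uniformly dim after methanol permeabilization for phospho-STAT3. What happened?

From your description, the methanol almost certainly denatured the EGFP. If fixation was brief or omitted, the soluble protein may also have leaked out. Good separation in the fresh aliquots argues against the infection or the mice being responsible.

I would keep the methanol, which phospho-STAT3 staining generally needs, and identify the cells with antibodies:

1. Fix immediately after harvest or stimulation in 2% formaldehyde for 10 to 15 minutes at 37°C.
2. Wash, chill and permeabilize in ice-cold 90% methanol for 30 minutes, then wash twice before phospho-staining.
3. Gate on CD11b, Ly6G and Ly6C, testing each clone before and after methanol. Ly6G often works best added beforehand on a small dye such as Alexa Fluor 647. PE, APC, PerCP and their tandems should only go on afterwards.

If you need the reporter itself, add a polyclonal anti-GFP conjugated to Alexa Fluor 488 alongside the phospho-STAT3 antibody.

Before using more infected mice, split one spleen into fresh, fixed only, fixed plus methanol, and fixed plus methanol with anti-GFP. Rescue by the antibody confirms denaturation. No rescue suggests leakage or poor antibody recognition, so try 4% formaldehyde or another antibody. Include unstimulated and 15-minute IL-6 or IL-10 controls to check that the phospho signal survives. If separation is still poor, sort the populations fresh and blot, accepting that sorting can alter phosphorylation.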